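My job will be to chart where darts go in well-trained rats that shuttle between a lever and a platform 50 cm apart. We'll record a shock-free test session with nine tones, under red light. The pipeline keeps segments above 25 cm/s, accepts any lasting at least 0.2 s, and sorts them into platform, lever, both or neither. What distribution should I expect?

Reflex jumps to shock are the obvious contaminant, but this session has no shocks. What I keep returning to is that the segments are defined by a rate and then sorted by their extent. Selecting on a high rate shortens an event to its busiest portion, so it seems to reach less far than it did.

A segment averaging 30 cm/s for a third of a second spans 10 cm, a fifth of the gap. Unless a rat holds its speed all the way, it can't score both. I therefore expect mostly single-zone or neither labels, even if the darts belong to crossings, though I can't put a number on the shortfall. Read literally, my chart would say that darting rats seldom go anywhere.

Since these segments may be only the fastest slices of trips, I'll make two charts. One will use the segments as detected and show where rats are fast. The other will relabel each from onset minus 1 s to offset plus 1 s, with the margins checked on video. I'll use that second chart to say where they travel.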